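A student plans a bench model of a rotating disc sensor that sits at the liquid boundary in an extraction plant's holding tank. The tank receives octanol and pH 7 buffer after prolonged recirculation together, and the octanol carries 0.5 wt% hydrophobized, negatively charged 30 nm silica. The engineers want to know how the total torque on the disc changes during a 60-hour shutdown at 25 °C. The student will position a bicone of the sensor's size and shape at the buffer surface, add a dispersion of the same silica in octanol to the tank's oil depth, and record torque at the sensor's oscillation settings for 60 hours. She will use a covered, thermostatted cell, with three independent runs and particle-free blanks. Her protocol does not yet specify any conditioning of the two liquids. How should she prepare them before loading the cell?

Octanol and water form two layers, so it is tempting to treat them as liquids that leave each other alone. In fact, octanol takes up roughly 5% water by weight, while water dissolves about half a gram of octanol per liter. After prolonged recirculation, the plant's liquids should have largely completed this exchange. Liquids poured from fresh bottles would only be beginning it.

Would the exchange finish too quickly to matter? Water diffuses through octanol at around a ten-thousandth of a square millimeter per second, so crossing even a centimeter of still oil takes days. The small oscillations of a bicone are unlikely to mix it much. Fresh liquids could therefore be exchanging material throughout the 60 hours.

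Now consider what the disc would feel. Its torque includes drag from both liquids and resistance from the interface. Incoming water can change the oil's viscosity and the charging and aggregation of the silica, while concentration gradients may move particles or encourage tiny droplets that the silica then stabilizes. The student could record a steadily rising torque and call it shutdown aging, when part of it came from a process already finished in the plant.

Her existing safeguards would not expose this. The cover and thermostat deal with evaporation and temperature drift, but three runs would simply repeat the same water uptake. Particle-free blanks would miss any effect that requires both silica and water transfer. Nor should she worry that equilibrating the liquids erases something the engineers want measured, because their shutdown also begins with equilibrated liquids.

The order of preparation matters too. Shaking the finished silica dispersion with buffer risks making a persistent emulsion and stripping particles from the oil, leaving its concentration uncertain.

Although the size of the artifact is hard to predict, the choice is clear. She should saturate the particle-free octanol and the pH 7 buffer with each other by stirring them gently together at 25 °C for a day or two, then let both layers clear and separate them. She should then disperse the silica at 0.5 wt% in the wet octanol and load it over the saturated buffer, using the same conditioned liquids for her blanks.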